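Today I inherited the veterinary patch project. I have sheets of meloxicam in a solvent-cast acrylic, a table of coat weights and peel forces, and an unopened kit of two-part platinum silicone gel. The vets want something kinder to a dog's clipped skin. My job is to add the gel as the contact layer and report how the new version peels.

My instinct is to cure the gel separately and laminate it, but that weak join could leave silicone on the dog. I'll spread it uncured on the acrylic so it can anchor, then heat both for 20 minutes at 80 °C. That makes incomplete cure my main worry, so I need an even matrix with solvent under 1%, and 15–20 mg/cm² of gel. Ten is too close to failure. I have no evidence for meloxicam, so I'll check one sheet for smearing, transfer, drug content and release first.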